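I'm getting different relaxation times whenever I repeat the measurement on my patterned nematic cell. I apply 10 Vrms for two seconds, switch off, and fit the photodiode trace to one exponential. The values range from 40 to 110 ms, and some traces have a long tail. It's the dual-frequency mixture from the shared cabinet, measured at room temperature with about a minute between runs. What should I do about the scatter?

My best bet is that the cell relaxes through a different set of domains or disclinations each time. A sudden 10 V pulse can create these in a patterned cell, and their slow retreat would give the occasional tail. Record a video between crossed polarizers alongside ten traces. If the slow runs show lingering lines or walls, ramp the voltage up, try a lower amplitude, and wait until the starting texture returns. If a network of lines keeps coming back, try resetting between runs by sweeping down through the crossover frequency at about 8 Vrms over tens of seconds, then holding below it before switching off. Fluctuations near crossover can break up lines that survive low-frequency drive, though not those the pattern requires, so check at zero field, without polarizers too. If defects stay pinned, heat above clearing and cool slowly. An aperture that restricts detection to one uniform region also helps.

Next, check the drive frequency and temperature. A dual-frequency mixture's crossover shifts strongly with temperature, so driving near it gives a different starting state each time. The giveaway is a photodiode level that varies just before switch-off. Use about 1 kHz for the measurement pulse, confirm that this is well below your mixture's crossover, and hold the cell within about 0.2 °C. Ordinary room drift wouldn't change the viscosity enough to explain your range.

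Also check what "off" means on your generator. Disabling the output can leave the cell floating with a charge that depends on where the cycle stopped. Use a burst of whole cycles that ends at a driven 0 V, with no DC offset, and verify it on a scope. This takes minutes, so do it first.

Finally, the fit may be amplifying the scatter. Transmission varies as the sine squared of half the phase retardation, so even a simple relaxation needn't look exponential. Convert to retardation and fit the same late, small-tilt window each time, or step down from just above threshold.

If the tail survives all this, it may belong to the pattern itself. Report a 90 to 10 percent time and the tail separately, and run a plain planar cell of the same mixture to check that the setup repeats.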